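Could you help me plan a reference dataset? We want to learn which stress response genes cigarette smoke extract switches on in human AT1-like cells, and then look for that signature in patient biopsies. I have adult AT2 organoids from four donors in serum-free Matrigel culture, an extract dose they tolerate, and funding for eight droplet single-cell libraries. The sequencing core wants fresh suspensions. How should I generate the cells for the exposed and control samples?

Most people would first remove Wnt activators and growth factors and add a LATS inhibitor. That can yield sickly, tightly packed organoids whose dissociation injury could contaminate your stress signature. Instead, leave the expansion medium complete and add TRULI, a LATS inhibitor, for a week, starting at 10 µM. AGER is still induced. Allow up to thirty minutes in TrypLE, checking every four. Analyze AGER-positive cells separately from the remaining AT2 cells, and describe them as largely transitional. Evidence for better health is qualitative, so measure live recovery before committing libraries.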